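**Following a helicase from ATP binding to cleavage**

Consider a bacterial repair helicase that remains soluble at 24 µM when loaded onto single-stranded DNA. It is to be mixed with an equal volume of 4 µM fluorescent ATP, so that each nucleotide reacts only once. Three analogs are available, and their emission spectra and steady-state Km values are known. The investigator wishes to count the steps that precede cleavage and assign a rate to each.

The most important property is still unmeasured: how tightly the enzyme holds each analog's diphosphate. Neither brightness nor Km reveals this. A conformational change may add a little fluorescence, but rapid cleavage and product escape subtract fluorescence at the same observed rate, and the step can disappear.

Begin by measuring diphosphate binding to the helicase-DNA complex at several concentrations. Fit kobs = kon[diphosphate] + koff, verify the imprecise intercept with an ADP chase, and calculate Kd = koff/kon. Product occupancy is approximately [E]/([E] + Kd). Mixing leaves 12 µM enzyme here, so a Kd of 1 µM gives over 90% occupancy, while 12 µM gives half. Rapid dissociation is harmless if rebinding maintains occupancy.

Select the analog with the highest occupancy, provided that it is hydrolyzed and its binding outruns the next step severalfold. Check that its final fluorescence matches that of diphosphate mixed directly with enzyme.

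Next, measure cleavage by quench-flow and phosphate release with a biosensor. Agreement with the slow optical rate leaves the order unresolved. A change preceding cleavage is supported if the phase remains with similarly labeled, demonstrably uncleaved ATPγS, approaches a limiting rate as enzyme increases, and survives with a single-isomer label.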